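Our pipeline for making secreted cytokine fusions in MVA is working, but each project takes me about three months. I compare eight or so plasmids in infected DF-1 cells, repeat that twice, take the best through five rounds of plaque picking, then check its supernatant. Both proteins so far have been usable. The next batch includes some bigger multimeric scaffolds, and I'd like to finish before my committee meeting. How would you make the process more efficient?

Plaque picking is your best place to save time, followed by the repeat screens. I'd aim for seven to nine weeks.

1. Screen once with duplicate wells and a previous successful construct as the benchmark. Repeat only ambiguous results.
2. Set up recombinations for all eight that same week and freeze the harvests, then take two or three different scaffolds forward together.
3. Check the supernatant from small expansions of your first or second round plaques. Transient rankings may not hold in virus, and you currently find out only at the end. Compare supernatant with lysate, allowing for the proportion of recombinant virus, and check assembly and activity.
4. PCR eight to twelve plaques each round and stop once parental virus is undetectable, confirming after expansion. Three rounds often suffice, and sorting single infected cells can shorten this if you have a fluorescent marker.
5. Expand two clones per finalist while sequencing, since large or repetitive inserts are more prone to deletion. Choose by supernatant activity at matched MOI and harvest time.

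Screen in your production medium, adding 50 µg/ml ascorbate for any collagen-based scaffolds, and keep a simple trimer among the finalists as insurance. If a collagen scaffold such as surfactant protein D wins, build the best collagen-free design alongside, even if it ranks lower. Collagen versions can screen well yet express poorly from the vaccinia genome, and MVA may behave similarly. Seeding DF-1 cells ahead lets you replate on picking day and fit in about two rounds a week.

If time gets tight, secretion and activity data from early isolates should still give your committee plenty to discuss.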